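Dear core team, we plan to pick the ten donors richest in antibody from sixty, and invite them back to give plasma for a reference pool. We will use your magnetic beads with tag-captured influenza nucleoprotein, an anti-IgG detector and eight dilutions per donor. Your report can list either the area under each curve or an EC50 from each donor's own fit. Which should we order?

Thank you for the details. One of those numbers is defined relative to each sample's own maximum. Any such measure can compare samples fairly when their maxima agree, but it is blind to differences between the maxima themselves. A curve shrunk a hundredfold keeps exactly the same midpoint.

On these beads, donors' plateaus can differ by orders of magnitude, for reasons nobody has established. A donor with a low curve that falls off late would get an excellent EC50, and could take the place of someone with far more antibody. Your pool would then be weaker than it needed to be.

Please order the area. Plateau height can carry information about antibody level, and both the area and a single near-plateau reading can agree much better with an independent quantitative assay than EC50 does. We will include antigen-free beads in every well, subtract their signal, and integrate over the same log-dilution range for all sixty donors. Because the evidence comes from one laboratory's format, we will also overlay the unscaled curves. If your best donors converge on one bead or detector ceiling, we will dilute them further. Before sending invitations, have a weak-to-strong subset measured by an independent quantitative assay, and we will check the ranking by Spearman correlation.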